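Choosing a negative control for Genapol extraction

In mycobacterial type VII secretion work, a YxxxD/E motif mutant that disappears from the culture supernatant looks like a ready negative control for surface extraction. That inference is unsafe. A motif mutation can abolish release into the medium while leaving the protein extractable with Genapol.

For a substrate encoded with its own upstream esx pair, use a construct lacking that pair. For an ESX-5 substrate expressed in Mycobacterium marinum, this deletion makes the protein undetectable in both supernatant and extract, while it remains detectable in the cells.

Run the intact and deletion constructs side by side. Harvest the cells and TCA-precipitate the supernatant. Rotate intact cells in 0.5% Genapol X-080 in PBS for 30 minutes at room temperature, then separate extract from cells. Blot cells, supernatant and extract, using GroEL as the lysis marker and PE_PGRS as the secretion and extraction marker. Reading all three fractions distinguishes mutants that look identical in the supernatant, whatever the mechanism.

Why the motif mutant stays extractable is unknown. It may still reach the surface, with the Esx pair needed for both surface delivery and release. Alternatively, Genapol may extract an envelope pool that has not completed export, and the deletion may lower expression or stability enough to lose that pool. An empty control extract therefore does not prove that the intact construct's band is surface exposed.

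In a different system, check against a dilution series of the intact sample that the control extract is empty while the intact construct gives a band at matched cellular substrate levels. If a band persists or expression is too low, try a mutant of the responsible secretion system next, and stain intact bacteria to assess exposure.

The contrast is established for one heterologously expressed substrate, detoxified, HA-tagged M. tuberculosis CpnT, with the Y88A substitution and the esxEF deletion in cultured bacteria. That motif mutant still works as a negative control for supernatant and colony blots, and largely for immunostaining in infected macrophages. Motif mutants of LipY and PE25 behave differently, so persistence is not universal. Other substrates with their own esx pair are untested, so treat their release and extractability as separate properties.

By default, use the upstream pair deletion as the Genapol negative control for substrates with their own esx pair, and blot cells, supernatant and extract together.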